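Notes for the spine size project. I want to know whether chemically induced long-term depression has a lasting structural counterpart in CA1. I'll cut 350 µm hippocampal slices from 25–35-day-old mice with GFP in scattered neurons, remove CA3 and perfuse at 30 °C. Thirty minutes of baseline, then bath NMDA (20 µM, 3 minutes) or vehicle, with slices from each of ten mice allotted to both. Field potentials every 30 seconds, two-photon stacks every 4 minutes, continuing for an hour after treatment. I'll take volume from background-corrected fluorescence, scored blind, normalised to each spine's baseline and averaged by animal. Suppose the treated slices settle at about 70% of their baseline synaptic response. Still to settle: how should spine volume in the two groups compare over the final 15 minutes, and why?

I start with what the NMDA is doing. A brief, moderate exposure engages phosphatases that promote AMPA receptor removal, and NMDA receptor signalling also activates cofilin, which dismantles actin in the spine head. Depression and shrinkage are separable processes, so a 70% response doesn't guarantee smaller spines, but this stimulus should recruit both.

My main worry is that depolarising the whole slice could shrink spines through ionic stress or injury. Sodium, chloride and water entry can swell dendrites and temporarily distort spines, and a pH drop can dim GFP. To mislead me, though, these effects would have to persist 45 to 60 minutes after a three-minute exposure to just 20 µM. That is a mild dose, the ionic disturbance should clear early in washout, and removing CA3 limits recurrent bursting. Lasting injury would more likely bring beaded dendrites and failing responses than a stable plateau at 70%. I can check the shafts in the stacks I already have, but I don't expect injury to explain the late measurement.

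I also wonder about bleaching or focal drift, since fluorescence stands in for volume. These would have to affect treated slices substantially more than controls to create a difference. With the same imaging schedule and slices from the same mice in both groups, that is unlikely. Bath application also helps me here, because the imaged spines are exposed whether or not they belong to the pathway I stimulate.

So over the final 15 minutes I expect spines in NMDA-treated slices to be persistently smaller, while vehicle spines stay near baseline. My rough estimate is a 10 to 25% loss of mean volume, with considerable variation between spines and no need to match the 30% synaptic depression. I would read that as a lasting structural counterpart of NMDA-induced depression, most likely produced by actin remodelling alongside receptor removal.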